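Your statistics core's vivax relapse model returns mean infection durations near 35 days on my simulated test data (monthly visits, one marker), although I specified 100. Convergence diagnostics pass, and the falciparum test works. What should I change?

The model is probably splitting your long infections, and changing settings may not cure it. With monthly visits and one marker, a 100-day infection looks much like several short ones relapsing with the same allele. These models tend to favour that wrong explanation even when chains converge, so check whether time to relapse is also too short. Falciparum has no relapses, so it escapes the problem.

Refit with the relapse parameters fixed at their simulated values, then work through these possibilities.

1. If duration returns to about 100, relapse is probably trading off against clearance. Profile the likelihood from 20 to 150 days with relapse free. A flat profile means the priors are choosing the answer, so replace the defaults with a relapse prior based on external data. Then retest, since the bias can survive informative priors.

2. If it stays near 35, check whether the vivax duration prior allows 100 days, and widen it if necessary.

3. If the likelihood itself clearly prefers 35, suspect the model's structure or a mismatch with the simulator. Compare relapse timing, detection probability and whether duration means one blood-stage episode or total carriage. Then switch relapse off in both, and send the core that example if it still fails.

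Unless you can recover long durations without knowing the true relapse rate, treat real estimates as probable lower bounds, and don't use 100/35 as a correction factor. Report duration across a plausible range of rates, or report total genotype carriage instead. Simulate weekly sampling in a subset, and extra markers, before paying for either. Markers may separate sibling relapses, but cannot distinguish an identical relapse from persistence.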